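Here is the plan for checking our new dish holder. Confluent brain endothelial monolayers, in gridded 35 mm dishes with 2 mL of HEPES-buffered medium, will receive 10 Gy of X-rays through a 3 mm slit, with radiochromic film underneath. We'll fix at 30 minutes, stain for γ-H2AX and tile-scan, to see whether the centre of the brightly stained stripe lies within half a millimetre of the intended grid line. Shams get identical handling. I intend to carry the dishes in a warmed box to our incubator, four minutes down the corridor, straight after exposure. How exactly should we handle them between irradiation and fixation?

A dose of 10 Gy should give an intense γ-H2AX stripe at 30 minutes, near the peak of the response. The mark forms on chromatin in attached cells, so I would expect it to stay registered to the grid wherever the dish goes.

For the walk to spoil that, something would have to create signal in the wrong place. The most plausible route is sloshing medium carrying factors from irradiated cells across the monolayer and inducing bystander γ-H2AX. That could raise the background or soften the edges, which might matter when measuring stripe width or faint out-of-field damage. Here, though, directly exposed nuclei receive hundreds of double-strand breaks, and anything they release is diluted into 2 mL. To move the apparent centre by half a millimetre, a comparably bright region would have to extend one edge by about a millimetre. I cannot see a weak, dispersed response doing that.

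Migration in a confluent monolayer over half an hour amounts to micrometres or tens of micrometres, far below the tolerance. Gentle carrying should not detach the cells. HEPES covers four minutes without CO₂, and the warmed box limits cooling, which would in any case alter intensity rather than position. Shams will reveal any staining caused by handling, and the film gives an independent record of the field.

I am confident the plan is fine as it stands. Carry the dishes lidded and level in the warmed box at an ordinary walking pace straight after exposure, leave them in the incubator in the same medium, and fix 30 minutes after irradiation, treating the shams identically.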